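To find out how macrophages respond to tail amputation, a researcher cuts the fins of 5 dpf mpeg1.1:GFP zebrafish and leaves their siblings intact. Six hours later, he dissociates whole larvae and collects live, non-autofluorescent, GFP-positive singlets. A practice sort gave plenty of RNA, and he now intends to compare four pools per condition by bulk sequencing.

**1. What will his tubes contain?**

They will hold macrophages plus metaphocytes, dendritic-like cells, NK-like cells and neutrophils. All express *mpeg1.1*, so his gates admit them.

**2. Why does that matter?**

If amputation changes their proportions, genes will appear regulated even where macrophage expression is constant.

**3. How should he establish identity?**

He should add another macrophage reporter, such as red *mfap4*, and collect double-positive cells. Pilot qPCR must show less *cldnh*, *flt3*, *eomesa* and *mpx* than in total GFP-positive cells. Without independent evidence, he should label the libraries "mpeg1.1-positive cells."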